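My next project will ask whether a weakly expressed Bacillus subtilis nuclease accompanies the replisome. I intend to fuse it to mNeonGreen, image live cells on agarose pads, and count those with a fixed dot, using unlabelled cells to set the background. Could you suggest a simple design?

Start with mNeonGreen alone, expressed from the nuclease's own promoter and translation signals at similar brightness. Unlabelled cells reveal only autofluorescence. In growing E. coli, unfused Venus from the recG or rep promoter forms seemingly fixed dots in nearly a third of cells. Findings vary among laboratories, and whether your species and tag do likewise is unproven, so check directly. Image that control, the growing fusion and non-replicating fusion cells identically, scoring at least three repeats blind. Conclude that the nuclease binds forks only if the growing fusion tops both controls by more than the repeats vary.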